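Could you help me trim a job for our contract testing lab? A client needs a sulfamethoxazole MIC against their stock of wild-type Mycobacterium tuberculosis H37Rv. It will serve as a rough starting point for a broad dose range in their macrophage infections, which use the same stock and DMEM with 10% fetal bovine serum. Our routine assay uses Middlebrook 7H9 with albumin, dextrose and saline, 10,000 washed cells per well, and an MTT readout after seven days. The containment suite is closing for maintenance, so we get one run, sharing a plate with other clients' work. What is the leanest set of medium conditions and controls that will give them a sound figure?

With only one run, I need to know whether either medium carries something that bypasses folate inhibition badly enough to justify a second condition. Para-aminobenzoate is the obvious antagonist, but it isn't an ingredient of 7H9 or the albumin, dextrose and saline supplement. Washing and the modest inoculum limit carryover from the culture. Albumin will bind some sulfamethoxazole, though I'd expect only a small shift at the usual concentration.

On the client's side, serum can supply thymidine, which rescues many bacteria from sulfonamides. M. tuberculosis lacks the usual thymidine kinase salvage route, so that doesn't persuade me. DMEM brings folic acid and methionine. The bacillus depends on making its own folate, and although breakdown products or methionine might shift sensitivity, a broad dose range should accommodate that. A DMEM arm would also risk poor growth while still failing to reproduce the inside of a macrophage.

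Then I consider the readout. MTT reports metabolism, and cells can keep dividing briefly on existing folate, so demanding a complete loss of colour could overstate the MIC. The customary 80% endpoint for sulfonamides handles this. A cell-free blank covers background reduction by the medium, and I don't expect the drug itself to reduce MTT appreciably. DMSO can inhibit growth, but matching it at a low level in the growth controls costs no extra wells.

Sharing the plate doesn't trouble me, since sulfamethoxazole isn't volatile and the incubation is routine. Using the client's own stock also removes any need for a comparator strain.

I would run only the routine 7H9 medium, with duplicate twofold dilutions from 256 to 0.5 µg/mL, solvent-matched growth controls and cell-free blanks. Read at seven days and report the lowest concentration reducing blank-corrected signal by at least 80%, labelled as a 7H9 MIC. I'm fairly confident that will anchor their dose range adequately.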